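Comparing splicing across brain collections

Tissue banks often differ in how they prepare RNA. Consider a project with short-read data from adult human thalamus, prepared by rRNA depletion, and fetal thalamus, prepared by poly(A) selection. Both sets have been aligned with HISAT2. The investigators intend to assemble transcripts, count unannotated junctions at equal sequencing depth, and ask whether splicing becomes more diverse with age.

Spliced aligners can invent introns by dividing an unspliced read between similar neighboring repeats. Such junctions pass motif and recurrence filters, and affect a severalfold larger share of spliced alignments in depleted brain libraries, mimicking an age effect here.

Before assembly, screen every sample and the guide annotation with EASTR. It compares 100-base windows around the two splice sites and counts genomic copies of matching segments to flag probable artifacts. Remove the flagged alignments, report each group's flagged fraction, and recount junctions. Survivors remain unproven, and age is still confounded with preparation.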